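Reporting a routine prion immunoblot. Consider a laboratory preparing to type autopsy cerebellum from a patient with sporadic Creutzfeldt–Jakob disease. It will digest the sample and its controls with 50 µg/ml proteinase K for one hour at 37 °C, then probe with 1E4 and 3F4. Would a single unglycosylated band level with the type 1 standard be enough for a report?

It would. Band size becomes deceptive when 1E4 is paired with only 5–10 µg/ml of enzyme, which lets type 1 and protease-sensitive abnormal protein resemble type 2 at about 19 kDa. This laboratory digests well above 25 µg/ml, outside the range where that band dominates. Moreover, the artifact reduces apparent size, so it cannot account for a 21 kDa band. No dose series is needed. The analyst confirms the usual control results (type 1 at 21 kDa, type 2 at 19 kDa, non-CJD blank) and reports a lone 21 kDa band as type 1.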